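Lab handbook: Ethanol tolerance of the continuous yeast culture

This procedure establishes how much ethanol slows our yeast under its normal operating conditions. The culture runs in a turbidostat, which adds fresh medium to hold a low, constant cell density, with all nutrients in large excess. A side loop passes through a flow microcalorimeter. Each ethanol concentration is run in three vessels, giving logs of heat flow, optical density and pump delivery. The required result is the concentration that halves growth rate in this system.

Use the ordinary comparison of exponential growth rates. In a batch ampoule, that comparison can miss toxicity because the cells deplete their nutrients and enter later phases with different sensitivities. Changes in maximal rate and apparent affinity can also offset each other. Such runs need a two-parameter comparison of each phase on a plot of heat flow against cumulative heat. Here the turbidostat keeps nutrients in excess and the cells in one physiological state, so a single rate answers the question.

1. Run ethanol-free controls with the same medium, temperature and density setpoint, because each of these can influence growth.

2. After introducing ethanol, wait until heat flow and average pump delivery are steady. Readings taken during adjustment do not represent the sustained effect.

3. Confirm that optical density stays at its setpoint and that the walls and loop are free of film. Growth equals dilution only at constant density, and attached cells distort the readings.

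4. Measure ethanol in the vessel, since evaporation and the yeast's own production can move it away from the feed concentration.

5. Calculate growth rate as μ = F/V, where F is mean medium flow and V is culture volume including the loop. Average over many pump cycles to smooth out switching.

6. Divide each rate by the mean control rate from the same session, which limits day-to-day variation. Use heat flow as a check on steadiness, since heat output per cell may change with ethanol.

7. Fit relative rate = 1/[1 + (C/IC50)^n], where C is measured ethanol concentration and n describes steepness. Include doses on both sides of half inhibition so that the estimate is interpolated.

8. Report the IC50 and its confidence interval as applying to nutrient-saturated growth rate. This label keeps others from assuming that it also describes a batch fermentation run to exhaustion.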